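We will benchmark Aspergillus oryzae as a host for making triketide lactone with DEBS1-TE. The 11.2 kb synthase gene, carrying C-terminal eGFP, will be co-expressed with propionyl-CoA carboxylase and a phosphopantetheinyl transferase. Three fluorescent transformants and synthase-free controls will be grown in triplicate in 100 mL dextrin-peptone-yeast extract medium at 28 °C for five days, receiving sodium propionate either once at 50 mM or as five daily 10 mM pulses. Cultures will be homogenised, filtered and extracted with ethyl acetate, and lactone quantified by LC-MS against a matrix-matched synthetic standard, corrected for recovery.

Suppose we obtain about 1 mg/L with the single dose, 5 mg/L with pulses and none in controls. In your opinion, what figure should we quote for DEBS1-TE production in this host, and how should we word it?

Your fivefold difference comes from the same strains and the same total propionate, so the feeding regime has to accompany any figure. Propionate feeding for DEBS was developed in bacterial hosts, and it relies on the cells tolerating the feed and retaining enough as propionyl-CoA and methylmalonyl-CoA. Aspergillus is less accommodating: propionate inhibits fungal growth and is also consumed through the methylcitrate cycle. A 50 mM dose could readily suppress early growth, while pulses soften that effect and renew the supply. Dry weights and residual propionate would help distinguish these explanations, but 1 mg/L clearly understates what the host can do.

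The eGFP could also impair folding or the neighbouring thioesterase. However, it sits at the end of a large, multidomain protein, and product absent from controls shows that the fusion works. A severalfold penalty would be needed to change the order of your benchmark, and nothing here suggests one. The tag is also identical under both feeds, so naming the fusion is sufficient. Your matrix-matched, recovery-corrected assay covers the main analytical concerns.

I would quote about 5 mg/L, with the single-dose result alongside: "A. oryzae co-expressing DEBS1-TE-eGFP, propionyl-CoA carboxylase and a phosphopantetheinyl transferase produced approximately 5 mg/L triketide lactone after five days at 28 °C in 100 mL DPY cultures fed five daily 10 mM pulses of sodium propionate, compared with approximately 1 mg/L after a single 50 mM dose. None was detected in synthase-free controls." Present that as the titre achieved under these conditions, since two feeding schedules do not establish the host's maximum.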